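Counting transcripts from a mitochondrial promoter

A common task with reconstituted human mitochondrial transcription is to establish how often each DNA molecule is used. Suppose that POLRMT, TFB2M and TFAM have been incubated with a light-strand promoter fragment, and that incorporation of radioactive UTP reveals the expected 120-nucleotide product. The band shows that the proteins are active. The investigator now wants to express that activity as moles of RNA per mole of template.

An end-labeled primer gives each primed transcript one label, whatever its length. The correct choice is the 5′-phosphorylated RNA trinucleotide corresponding to positions +1 to +3.

Base pairing is a misleading guide here. Although this trimer is a homopolymer, it extends cleanly. The conventional dinucleotide slips, or adds the +4 nucleotide prematurely and goes no further. The +2 to +4 trimer ends on a different base and so appears better anchored, but it is a weak primer. These differences are known only qualitatively, and longer primers remain unvalidated.

Verify the primer in three reactions. The repeated nucleotide alone should produce no ladder, the +4 nucleotide alone should add one base, and all four NTPs should give full-length RNA.

For measurement, combine 100 nM template, 1 µM each of POLRMT and TFB2M, and TFAM titrated around 300 nM. Increase primer until yield plateaus, keeping it in excess over product. Sample in the linear phase, usually at 5–15 minutes, and retain free primer on the denaturing gel. Then calculate:

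Transcripts per template = total primer concentration × (run-off counts ÷ total lane counts) ÷ template concentration.

Unprimed RNA is not counted.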